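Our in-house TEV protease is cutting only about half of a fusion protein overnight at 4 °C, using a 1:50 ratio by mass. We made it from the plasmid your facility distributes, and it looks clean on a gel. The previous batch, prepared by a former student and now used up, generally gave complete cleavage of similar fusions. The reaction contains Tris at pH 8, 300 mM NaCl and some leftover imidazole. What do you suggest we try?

Add fresh 1 mM DTT and 0.5 mM EDTA first. TEV is a cysteine protease, and your buffer has nothing to protect it from oxidation or leached nickel. Ideally, dialyse during cleavage to remove imidazole and lower NaCl to 150 mM. For targets with disulphides, substitute 3 mM reduced and 0.3 mM oxidised glutathione, and omit EDTA for metalloproteins.

Run small overnight digests at 1:50 and 1:10, alongside a fusion known to cleave. If both cut poorly, your batch probably has low activity, so use more or remake it with reductant and freeze single-use aliquots in glycerol.

If only your fusion resists, try room temperature. A persistent plateau suggests aggregation, which size exclusion will reveal, while slow cutting suggests you need a longer linker. Remove DTT and EDTA before any reverse nickel step.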